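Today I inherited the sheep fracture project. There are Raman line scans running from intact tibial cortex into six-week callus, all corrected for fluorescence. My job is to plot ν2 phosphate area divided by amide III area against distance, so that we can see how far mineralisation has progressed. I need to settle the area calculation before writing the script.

Callus is rich in matrix, and matrix has a shoulder near 393 cm⁻¹. If I integrate across it, the callus will look too mature. If I pin my baseline anywhere in 380–410 cm⁻¹, I will slice off genuine phosphate. So the shoulder needs its own curve. I'll model 375–500 cm⁻¹ as one organic Gaussian held near 392 cm⁻¹ plus four phosphate Gaussians starting around 420, 430, 450 and 460 cm⁻¹, kept too narrow to swallow it. Only those four areas, added together, will go into my numerator.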